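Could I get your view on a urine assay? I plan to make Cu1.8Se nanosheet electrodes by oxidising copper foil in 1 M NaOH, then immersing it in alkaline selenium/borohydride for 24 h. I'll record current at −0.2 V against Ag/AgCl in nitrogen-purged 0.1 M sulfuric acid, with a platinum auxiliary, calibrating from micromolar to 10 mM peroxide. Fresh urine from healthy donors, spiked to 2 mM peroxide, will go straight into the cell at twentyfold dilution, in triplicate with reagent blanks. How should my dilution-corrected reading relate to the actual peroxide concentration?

Let's start with what makes the current. At −0.2 V we are reducing peroxide, and a twentyfold dilution of 2 mM puts 100 µM in the cell, comfortably within the calibration. Without peroxide, we would expect only a small baseline, since nitrogen removes oxygen, the main competing reducible species. The unpurged aliquot brings a little back, but only roughly 10 µM at most after dilution, and a brief further purge removes it.

Could glucose, fructose, urate or ascorbate imitate the signal? They interfere by being oxidised, and sugar oxidation on copper needs alkali and a much more positive potential. Urate and ascorbate also oxidise well above −0.2 V in this acid. We would need the equivalent of 10 µM peroxide for a 10% error, and they are unlikely to approach that.

Could urine hide the signal instead? Ascorbate and thiols can consume peroxide, and adsorbed material can foul the electrode. However, healthy urine contains little protein or catalase, our spike normally far exceeds those reductants, and prompt dilution into acid slows the losses while keeping the electrolyte close to that of the standards. Native peroxide, typically from a few to some tens of micromolar, adds only a few percent at most.

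We should therefore expect the blank-subtracted reading, multiplied by twenty, to match the actual concentration closely, at about 2 mM and, as a rough estimate, within 5–10%. We should measure soon after spiking, and subtract an unspiked aliquot if we want to quote spike recovery.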